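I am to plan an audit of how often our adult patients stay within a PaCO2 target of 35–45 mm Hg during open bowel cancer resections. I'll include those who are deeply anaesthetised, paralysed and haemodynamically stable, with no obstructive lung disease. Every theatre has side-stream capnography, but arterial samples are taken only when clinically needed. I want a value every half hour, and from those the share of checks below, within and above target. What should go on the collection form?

Most people would copy the end-tidal number off the monitor. But dead space dilutes that breath, so it averages about 5 mm Hg low under anaesthesia, half the width of my target. I would count hypercapnic patients as on target. Adding a constant is unreliable because the gap varies and grows with PaCO2.

I need a different breath. A 10-second end-inspiratory hold followed by a 4-second expiration removes the whole average shortfall, reading 1–2 mm Hg above the PaCO2 before the hold. Provided the circulation can tolerate the pause, the anaesthetist will set 10 breaths per minute at an inspiratory-to-expiratory ratio near 1:2, hold, read the end of the first exhalation, and restore the settings.

That fixes the average, but the scatter stays, and single values can be about 8 mm Hg out either way. My percentages will therefore be approximate. Nor can I infer that dead space has disappeared.

The form will ask for the post-hold value, with a blood gas whenever the patient becomes unstable or an error that large would alter care.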